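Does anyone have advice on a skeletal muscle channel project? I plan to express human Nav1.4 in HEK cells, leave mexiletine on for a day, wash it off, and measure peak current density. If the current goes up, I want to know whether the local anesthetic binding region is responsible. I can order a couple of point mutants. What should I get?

Most people would order just the alanine substitution at the classic acute-block phenylalanine. Order the nearby tyrosine mutant as well. In human Nav1.5 in HEK-derived cells, F1760A still gains current after a day of mexiletine and washout, while Y1767A does not, so the phenylalanine alone misses the dependence. Whether Nav1.4 behaves this way is open, which is why you need both.

Align your channel with Nav1.5 to find the two positions. Split each transfection, including wild type, between drug and vehicle for 24 hours, then wash and record full current–voltage curves. For Nav1.5 in tsA201 cells with 10% serum, 100 µM works, but confirm that your wild type responds. If it does not, change the preparation or dose first.

Compare current densities through the construct-by-treatment interaction, nesting cells within transfections. Check mutant surface expression and gating too, though normal results cannot prove binding.

If either mutant responds less than wild type, report that its residue matters. Do not rule out the region just because the phenylalanine mutant responds.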